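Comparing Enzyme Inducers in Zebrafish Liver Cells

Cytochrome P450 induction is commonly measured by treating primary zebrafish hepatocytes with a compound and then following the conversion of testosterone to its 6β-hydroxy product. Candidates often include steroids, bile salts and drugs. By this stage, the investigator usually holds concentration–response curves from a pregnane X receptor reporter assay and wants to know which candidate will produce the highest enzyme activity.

The customary approach ranks candidates by reporter efficacy, but that order can reverse in hepatocytes. Steroids and bile salts may underperform, perhaps because liver cells metabolize them, although this is untested. Use the reporter only to set concentration ranges, then treat hepatocytes for 48 hours and rank their fitted maxima. Include phenobarbital up to about 3 mM, with a viability check. Although fish lack the constitutive androstane receptor, provisionally expect it to give roughly double the activity of androstanol, the better reporter agonist. Where a strong agonist induces poorly, assay the medium for its loss.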